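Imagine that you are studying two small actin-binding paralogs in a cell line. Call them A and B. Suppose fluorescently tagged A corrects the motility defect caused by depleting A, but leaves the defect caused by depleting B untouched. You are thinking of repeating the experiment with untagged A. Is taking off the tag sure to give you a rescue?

No. Some substitutions fail with or without a tag. But you should make the construct, because otherwise you may announce a difference that the native proteins do not have. Human ADF expressed in rat tumor cells shows both possibilities. Its red fluorescent fusion rescues ADF depletion, yet only untagged ADF replaces cofilin in migration. In adhesion, neither form replaces cofilin. Why the forms differ in migration is unsettled. The tag may reduce activity or access to partners, or there may simply be more untagged protein.

So here is what you do. First, make untagged A resistant to knockdown, and confirm that it corrects A depletion.

Second, set up five groups together. You need control cells, and you need B-depleted cells with no rescue, with resistant B, with the A fusion and with untagged A. The comparison between those last two matters most, and the others tell you what success and failure look like.

Third, run an immunoblot with an antibody against A. An antibody against the tag would see only one of your two forms.

Fourth, score each readout separately. If you also want to know whether B replaces A, that takes its own experiment.

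Now read the outcome. If only untagged A rescues, abandon the claim of non-redundancy for that readout and carry on with untagged protein. You have shown substitution at the dose you expressed, which need not hold at native levels. And if its band is stronger than the fusion's, match the doses before you say the tag was responsible.

If untagged A fails but is scarce, or cannot rescue its own knockdown, fix the construct and keep your conclusion to the fusion meanwhile. If it is adequately expressed, rescues its own knockdown and still fails where B succeeds, report a B-specific function for that readout.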